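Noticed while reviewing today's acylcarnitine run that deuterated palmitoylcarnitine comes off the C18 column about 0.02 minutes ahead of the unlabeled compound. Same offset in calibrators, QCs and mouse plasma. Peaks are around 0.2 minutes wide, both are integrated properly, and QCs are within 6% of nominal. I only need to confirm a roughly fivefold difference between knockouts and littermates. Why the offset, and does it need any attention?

That's the normal deuterium isotope effect, and it needs no attention. Bonds to deuterium are effectively slightly shorter and less polarizable than bonds to hydrogen, so the labeled compound interacts a little less with C18 and elutes earlier.

An offset matters when it exposes the analyte and standard to different ion suppression. Yours is only a tenth of a peak width, so they overlap almost completely, and any small bias would be negligible against a fivefold difference. With consistent retention and QCs within 6%, go ahead with your comparison.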